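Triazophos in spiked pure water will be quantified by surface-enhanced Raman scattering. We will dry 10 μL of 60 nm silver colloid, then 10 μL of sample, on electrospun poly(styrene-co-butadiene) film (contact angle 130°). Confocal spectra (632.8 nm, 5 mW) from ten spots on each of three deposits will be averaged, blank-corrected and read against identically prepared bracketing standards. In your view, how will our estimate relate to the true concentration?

The signal comes mainly from triazophos in the junctions between silver particles, so the estimate depends on whether samples and standards populate those junctions in the same way.

Uneven drying is the most obvious risk. A pinned drop can leave a ring, and a confocal spot samples only a tiny part of the deposit. At a contact angle of 130°, however, the drop has a small footprint and tends to leave a compact deposit, although some pinning on the fibres and the dried silver is likely. Even if individual spots varied by a rough 30 to 50%, thirty spectra would reduce that contribution to about 5 to 10%, with differences between the three deposits adding somewhat more. A systematic error would require sampling different regions for samples and standards, such as rims for one and centres for the other, which a common sampling pattern avoids.

The film also deserves consideration. Its styrene units give bands near 1000 and 1600 cm⁻¹, overlapping aromatic bands of triazophos, and the polymer may absorb some of this fairly hydrophobic pesticide. Blank correction removes the average background, and absorption should be the same in standards of similar concentration. The overlap would matter mainly near the detection limit, where a triazophos band clear of the polymer bands would be preferable.

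Finally, the response can flatten as the silver surface fills. Close bracketing handles moderate curvature, and serious saturation would be evident because the upper and lower standards would give nearly the same signal. Pure water supplies no competing adsorbates or salts to make the sample behave differently from the standards.

The estimate should therefore agree with the true concentration, without appreciable systematic bias, provided it lies within the responsive calibration range. Scatter of roughly 10 to 20% is a reasonable expectation. Concentration by drying will not inflate the result, because the standards are concentrated equally.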